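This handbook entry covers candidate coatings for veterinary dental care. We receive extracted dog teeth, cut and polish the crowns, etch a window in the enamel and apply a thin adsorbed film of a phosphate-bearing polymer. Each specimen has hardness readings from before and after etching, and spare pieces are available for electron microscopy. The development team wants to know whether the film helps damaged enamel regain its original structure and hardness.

Never fail a coating solely on a short soak in concentrated calcium phosphate buffer. Strong supersaturation can produce the same disorganized crust with or without a good template, probably because mineral forms on its own and collects on any surface. Trace fluoride is no safeguard. Steps 1 and 4 matter most.

1. Use artificial saliva as the default, and log its ingredients. Slow deposition lets an effect of the film become visible. Concentrated buffer serves only as a comparison.

2. Hold each medium at 37 °C for 24 hours without teeth, checking for sediment and tracking extinction at 405 nm. Climbing readings suggest precipitation in the liquid, and a later decline may reflect crystallization. If it precipitates, lower the calcium, phosphate or pH. Always retest, because a twofold dilution may be insufficient.

3. Try the medium on uncoated enamel and on enamel coated with the polymer lacking phosphate groups. Choose conditions in which these controls collect little mineral, so that growth can be credited to the candidate.

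4. Supply fresh medium daily, and collect specimens near days three and six. Order may only be starting at the first point. Solution assays finish far sooner than surface repair and must not set the schedule.

5. Image cross-sections for parallel crystals that continue from the enamel. Diffraction peaks identify hydroxyapatite, but loose deposits produce those peaks as well.

6. Measure hardness by nanoindentation and report (treated − etched)/(sound − etched). This confirms mechanical repair, with zero meaning no recovery and one meaning full recovery.

7. Change the medium if every group is disordered, since it may be hiding a difference. Add time if only coated teeth have a thin ordered layer.

The basis for this procedure is one family of peptides studied in vitro. Use step 3 to check that it transfers to polymers and dog enamel.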